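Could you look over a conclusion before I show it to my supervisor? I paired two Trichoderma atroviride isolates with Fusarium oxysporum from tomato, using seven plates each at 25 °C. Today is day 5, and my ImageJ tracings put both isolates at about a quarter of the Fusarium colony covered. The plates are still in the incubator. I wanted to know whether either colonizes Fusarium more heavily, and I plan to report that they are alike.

What catches my eye is that your host is Fusarium. Trichoderma can enter its colony along the agar, under the mycelium you traced, before much shows on top. Isolates can also differ in density over the same area. The evidence for this buried route is limited and it depends on the host, so check your own plates and measure Trichoderma DNA in the entire colony.

1. Keep today's photographs as a secondary measure. Section one plate per isolate vertically through the contact zone. Fluorescently labelled versions, if you have them, make the invader easier to find.

2. From the other six, remove everything growing within the Fusarium boundary, including the Trichoderma on top and especially the layer touching the agar. Leave Trichoderma beyond the boundary behind. This step matters most, since no assay can recover growth left on the plate.

3. Weigh, freeze and homogenize each harvest on its own, then extract a weighed portion.

4. Run absolute qPCR with Trichoderma-specific primers against a target of equal copy number in both isolates, ideally single-copy. Confirm that pure Fusarium DNA is negative, and dilute extracts to reveal inhibition.

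5. Fit Cq = a + b × log10(copies) to a tenfold series of a known standard. Aim for an efficiency, 10^(−1/b) − 1, of about 90–110%.

6. Calculate copies per colony as 10^((Cq − a)/b) × dilution factor × (elution volume/template volume) × (harvest mass/extracted mass). Report this total, because Trichoderma's percentage of the DNA rises even if Fusarium merely declines. A separate Fusarium assay can estimate suppression.

7. Compare log10 totals with six replicates per isolate. A mean gap of d is a 10^d-fold difference.

Record sporulation, as spores and dead cells add DNA. If the totals differ, examine your sections for thicker or buried growth. You could then report unequal colonization, though that alone would not demonstrate parasitism or killing.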